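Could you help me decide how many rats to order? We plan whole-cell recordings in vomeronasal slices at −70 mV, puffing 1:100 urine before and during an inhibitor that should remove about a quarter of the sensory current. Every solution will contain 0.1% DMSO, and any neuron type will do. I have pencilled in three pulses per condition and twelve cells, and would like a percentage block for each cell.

Solvent effects would be the usual concern, but your DMSO is matched throughout.

Before counting animals, notice that you are measuring part of a response without knowing the size of the whole. Recording noise doesn't shrink along with the signal, so a fraction of a faint response can vanish into it. Adding cells may sharpen a group mean, but it leaves each cell's estimate as poor as before.

In mouse slices, 1:100 urine evokes just 2–4 pA at your holding potential. If rats are similar, which I suspect but don't know, you would be chasing 1 pA or less, and could dismiss a working inhibitor.

Responsive apical mouse neurons give roughly 500 pA to 10 nM 17β-estradiol 3,17-disulfate (E1050). Nobody knows why the gap is so large, and the evidence comes from one laboratory's mutant mice, so order only enough rats for a pilot. Screen the apical layer with 5 s pulses of freshly diluted E1050, and measure urine responses too. Record how often you find a steroid responder, since mouse rates run from under 1% to about 12%.

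If the currents are large, repeat pulses in vehicle to get their coefficient of variation (CV). Choose n pulses per condition so that CV × √(2/n) is below 0.07, which means five for a CV of 0.1. Then base the main order on the number of responders you can hold that long per rat.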